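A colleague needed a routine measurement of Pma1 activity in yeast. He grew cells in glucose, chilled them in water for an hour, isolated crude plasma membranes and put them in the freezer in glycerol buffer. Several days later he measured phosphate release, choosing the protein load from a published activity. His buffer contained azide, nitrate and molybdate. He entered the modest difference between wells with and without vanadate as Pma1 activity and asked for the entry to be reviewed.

The entry cannot stand, because this preparation may have no detectable Pma1 activity. Yeast deprived of glucose turn the pump down to about a fifth of its former rate. Keeping membranes frozen costs roughly half even when glycerol is present, and these losses compound. Meanwhile, other ATPases that respond to both vanadate and oligomycin keep working despite the three inhibitors in his buffer. They could explain his whole difference.

The main repair is in the handling. He should harvest growing cells without the hour in water and finish the assay on the day of isolation. Portions for gels and protein measurement should be set aside before any freezing. If he later wants to study starvation itself, fresh membranes become even more important.

He should next size the reaction using nmol phosphate = specific activity × mg protein × minutes. With 0.01 mg for 60 minutes at 30 °C, he can expect many tens of nanomoles from fully active Pma1, around ten after starvation and almost none after starvation plus storage. Standards should cover 0–100 nmol and include several points under 10.

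Every sample then needs parallel replicates with no inhibitor, with 400 µM vanadate and with 40 µM oligomycin, alongside fresh, unstarved membranes as a positive control. The value to enter is:

Pma1 = (total rate − vanadate rate) − (total rate − oligomycin rate).

An oligomycin-resistant transporter variant would invalidate this correction.

Finally, he should pilot the stored batch in the same way. If its corrected signal falls within the scatter, he should write "undetectable" and replace it, since a longer reaction also builds up background.

The expected losses are rough guides drawn from crude membranes of a single lineage, kept at −20 °C and assayed at pH 7.5. Colder storage, purification or a pH near 6 might give more signal. Testing one preparation before and after freezing would show what applies to him.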